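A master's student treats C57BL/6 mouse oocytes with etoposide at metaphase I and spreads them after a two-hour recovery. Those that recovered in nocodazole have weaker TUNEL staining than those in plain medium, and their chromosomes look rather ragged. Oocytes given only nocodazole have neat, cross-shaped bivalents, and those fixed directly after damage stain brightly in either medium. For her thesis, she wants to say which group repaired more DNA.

The telling detail is that the weakly stained group is also the one whose bivalents have lost their shape.

Question 1. What does its low signal mean?

It probably means that breaks went undetected. Recovery without microtubules disorganises damaged bivalents, and TUNEL can then undershoot repairing controls despite persisting damage. Obstruction of the labelling enzyme is the likely, though unproven, reason. Her staining alone cannot rank repair.

Question 2. Why do her controls offer no protection?

The disorganisation requires both damage and spindle loss and appears during recovery. Nocodazole-only oocytes were never damaged, and freshly damaged ones were fixed too early. She must validate the assay after recovery in the drug.

Question 3. How can she answer her question?

She should collect undamaged, freshly damaged and recovered oocytes in each medium, score cruciform bivalents and SMC3/SMC4 axes, and run alkaline comets, adding neutral ones for double-strand claims. For each assay and replicate, the fraction left is (recovered − undamaged)/(freshly damaged − undamaged). Nocodazole improves repair only if comets confirm it, whereas lasting tails indicate missed damage.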